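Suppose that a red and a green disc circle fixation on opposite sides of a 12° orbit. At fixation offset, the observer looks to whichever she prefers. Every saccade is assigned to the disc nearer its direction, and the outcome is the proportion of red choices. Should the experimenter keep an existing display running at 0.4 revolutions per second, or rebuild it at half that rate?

An eye movement stands in for a judgement here, and such a report can deteriorate long before the stimulus becomes hard to follow. Saccades to revolving targets fall short, apparently in step with linear speed. When landing position is the measure, preserving 85% of the radius means a ceiling near 20°/s. These discs move at 30°/s, so landings will be about a fifth short.

This experiment, however, scores only which disc was chosen, and shortening a saccade cannot transfer it to the opposite disc. Direction should lag by about 12° and scatter by about 14°, far inside the 90° boundary. The experimenter should keep 0.4 rev/s and count the choices as planned.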